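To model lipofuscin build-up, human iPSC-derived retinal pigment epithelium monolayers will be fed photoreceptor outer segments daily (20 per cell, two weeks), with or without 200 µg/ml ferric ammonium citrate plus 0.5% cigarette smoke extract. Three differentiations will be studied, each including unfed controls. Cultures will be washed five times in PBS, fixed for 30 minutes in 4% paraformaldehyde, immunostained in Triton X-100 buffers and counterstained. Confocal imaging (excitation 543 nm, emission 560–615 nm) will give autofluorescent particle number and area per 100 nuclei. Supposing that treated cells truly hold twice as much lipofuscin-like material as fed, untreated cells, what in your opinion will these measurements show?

My first thought is that outer segments stuck to the apical surface could be counted as deposits, since washing does not remove every bound one. To hide a doubling, though, they would have to contribute a signal comparable to the stored material. Even a background equal to a quarter of the untreated signal would only reduce the ratio from 2 to 1.8. Fresh outer segments fluoresce weakly at 543 nm compared with oxidised, cross-linked residues, and after five washes I am weighing the remnants of recent feeds against two weeks of accumulation. Confocal sectioning also helps to separate surface from cytoplasm, so I expect a small contribution.

I also wonder whether Triton would extract the fluorophores. It can remove some free lipids and retinoids, but cross-linked protein and lipid residues should largely survive after fixation. Any loss would have to differ substantially between groups to erase the contrast, and I see little reason for that.

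I therefore expect clearly more autofluorescence in treated cultures, with area per 100 nuclei roughly twice that of fed, untreated cells. Particle number should rise too, perhaps by less where granules enlarge or merge, and unfed controls should show little signal.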